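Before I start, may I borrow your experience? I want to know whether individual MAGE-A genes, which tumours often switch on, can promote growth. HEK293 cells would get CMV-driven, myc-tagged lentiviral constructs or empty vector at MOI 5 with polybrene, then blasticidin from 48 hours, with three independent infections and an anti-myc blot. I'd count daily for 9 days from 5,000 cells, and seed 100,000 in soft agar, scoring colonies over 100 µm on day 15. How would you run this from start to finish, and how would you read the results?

The final numbers depend on cells receiving the construct, surviving selection and reaching the counter. At a functional MOI of 5, nearly all should be transduced, provided each virus, including empty vector, is titred separately. Blasticidin selects for resistance, so MAGE-A expression could fade while cells survive. That would need to affect much of the pool to hide an effect, which is unlikely over a few weeks in HEK293. Blots at seeding and at the end will show it.

Cells can next be lost during counting, because HEK293 detach easily, especially when crowded. Doubling roughly daily, 5,000 cells become around two million by day 9, so small wells would plateau and shed cells. Six-well plates, gentle feeding and fitting only the exponential phase keep this error small.

In agar, seeded clumps can masquerade as colonies, while cells reaching the plastic can grow attached. A strained suspension and an intact base layer largely prevent both. HEK293 already form colonies, so the assay measures enhancement over that background.

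The plan is sound. Infect with about 8 µg/ml polybrene, change medium the next day, and select from 48 hours at a kill-curve dose until uninfected cells are dead. Allow recovery, confirm expression, and seed separate wells for each daily count, harvesting any detached cells too and scoring viability. For agar, seed 100,000 cells per six-well well in about 0.35% agar over a 0.6% base, check for clumps on day 1, feed twice weekly, and count colonies over 100 µm throughout the depth on day 15. Compare log-growth slopes and colony numbers with the matched vector pool, treating each infection as one replicate. Consistent increases show that the gene promotes growth in this already transformed line, although extra large colonies may simply reflect faster proliferation. A negative result is informative only where the protein was well expressed.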